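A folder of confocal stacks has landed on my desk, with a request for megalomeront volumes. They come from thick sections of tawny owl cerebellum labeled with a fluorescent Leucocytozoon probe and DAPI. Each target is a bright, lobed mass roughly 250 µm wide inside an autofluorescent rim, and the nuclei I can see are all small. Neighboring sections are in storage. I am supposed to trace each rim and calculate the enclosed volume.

Before tracing, I need to know what that rim is. A vessel full of ordinary meronts would glow the same way, and I would be measuring many parasites as one. I will stain neighboring sections for alpha-smooth muscle actin and with H&E, then follow each rim through depth, seeking lining cells, enclosed erythrocytes and branches. If actin and vascular anatomy agree, I will record the volume as an intravascular meront cluster's. Only one cell with a greatly enlarged host nucleus earns the name megalomeront. Anything else stays unstaged.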